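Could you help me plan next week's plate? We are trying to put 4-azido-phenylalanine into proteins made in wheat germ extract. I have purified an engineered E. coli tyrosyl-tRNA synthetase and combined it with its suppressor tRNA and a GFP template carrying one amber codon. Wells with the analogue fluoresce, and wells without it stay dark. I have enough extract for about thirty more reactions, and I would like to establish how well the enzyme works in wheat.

Spend some of that extract on wells containing everything except the synthetase. Your dark wells argue against readthrough with natural amino acids, but they cannot tell you which enzyme loads the analogue. In tobacco BY-2 lysate, this azide and tRNA yield reporter with no engineered enzyme, apparently through the plant's own synthetases. The evidence is thin and may not extend to wheat, so check directly.

Run five conditions in triplicate: complete (C), no synthetase (H), no analogue, GFP without the amber codon (R), and no template. Subtract the no-template reading from the others. Report C/R as total suppression, H/R as what the extract achieves alone, and (C − H)/R as the gain from your enzyme.

Say that the enzyme works only if C reproducibly exceeds H. If H sits at background, your original comparison is adequate under these conditions. If C and H both approach R, the extract could be masking an active enzyme. In that case, use the remaining reactions to titrate synthetase, starting from zero, with less analogue or tRNA.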